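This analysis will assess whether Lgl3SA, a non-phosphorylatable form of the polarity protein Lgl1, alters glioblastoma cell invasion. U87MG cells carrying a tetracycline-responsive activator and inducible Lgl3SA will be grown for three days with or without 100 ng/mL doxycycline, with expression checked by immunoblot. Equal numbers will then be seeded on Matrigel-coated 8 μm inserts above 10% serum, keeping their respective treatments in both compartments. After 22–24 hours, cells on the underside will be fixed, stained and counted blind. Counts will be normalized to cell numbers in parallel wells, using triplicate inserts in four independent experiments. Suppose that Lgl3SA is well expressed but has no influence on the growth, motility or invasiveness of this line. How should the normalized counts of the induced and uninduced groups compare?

If Lgl3SA does nothing, the only difference left between the groups is doxycycline and the act of induction, so I need to ask what else those do. My first thought is that doxycycline chelates metals and inhibits matrix metalloproteinases, which U87MG cells can use to cross Matrigel. It is present in both compartments throughout, and normalizing to cell number would not remove such an effect. But 100 ng/mL is only about 0.2 μM, whereas appreciable protease inhibition generally takes tens of micromolar. That is a gap of roughly a hundredfold. Could the Matrigel concentrate it? A thin coat might bind a little, but bound drug is not free to inhibit enzymes, and binding to serum proteins, calcium and magnesium would only lower the free concentration.

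Next I wonder about the three days of pretreatment, because doxycycline also inhibits mitochondrial translation and could slow the cells. That becomes substantial mainly around 1 μg/mL and above. At a tenth of that dose I would expect at most a slight metabolic shift, and the parallel wells would largely correct for any resulting difference in cell number. The drug would have to impair movement appreciably while sparing growth, which seems unlikely at this concentration.

The remaining steps give me little to worry about. The solvent is diluted to a trace, and both groups meet the same Matrigel, pores, serum, fixative and stain. Equal doxycycline above and below the membrane creates no gradient for the cells to follow.

I therefore expect the normalized counts to be essentially the same, with an induced-to-uninduced ratio near 1 and only the usual scatter between inserts. Activator-only cells with and without doxycycline could document this, but at 100 ng/mL I would not expect the inducer to produce a false invasion phenotype.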